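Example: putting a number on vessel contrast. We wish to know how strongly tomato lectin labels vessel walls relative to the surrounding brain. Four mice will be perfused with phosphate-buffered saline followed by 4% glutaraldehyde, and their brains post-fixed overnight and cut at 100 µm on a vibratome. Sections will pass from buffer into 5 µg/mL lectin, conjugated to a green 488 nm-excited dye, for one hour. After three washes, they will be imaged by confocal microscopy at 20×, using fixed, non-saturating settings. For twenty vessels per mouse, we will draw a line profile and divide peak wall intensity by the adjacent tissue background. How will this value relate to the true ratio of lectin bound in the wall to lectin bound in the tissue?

Dividing wall intensity by background gives a binding ratio only if nearly all the light in both places comes from lectin. That can be a workable approximation in fresh or lightly formaldehyde-fixed tissue, where intrinsic fluorescence is modest. Glutaraldehyde, however, reacts with tissue amines to form conjugated products that fluoresce strongly under 488 nm excitation. You are using 4%, post-fixing overnight and including no quenching step, so the whole section will glow green, and washing won't remove it.

You will therefore measure (W + A)/(T + A), where W and T are the lectin signals in wall and tissue, and A is autofluorescence, taken as similar in both. If A merely equals T, a high ratio is almost halved. Here A probably exceeds T several times over, because neuropil binds comparatively little lectin. As an illustration, W = 100, T = 5 and A = 50 turn a true ratio of 20 into 2.7. Fixed, non-saturating settings do nothing to cancel this offset.

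Residual aldehyde groups may also attach lectin covalently throughout the unblocked tissue. That would lower the actual binding contrast, although it is probably secondary to the fluorescence.

Your value will substantially underestimate the true ratio, being compressed towards one. Use 4% paraformaldehyde instead, and subtract wall and tissue intensities measured in matched sections without lectin before dividing. If you need glutaraldehyde, treat sections with fresh sodium borohydride, block them and use a far-red lectin, still subtracting the blanks.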